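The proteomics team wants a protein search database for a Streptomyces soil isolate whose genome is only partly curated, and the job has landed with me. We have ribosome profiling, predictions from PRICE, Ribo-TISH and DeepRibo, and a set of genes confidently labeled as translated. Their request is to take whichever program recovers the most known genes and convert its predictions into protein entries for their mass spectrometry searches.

In bacterial ribosome profiling, some callers mostly return short stretches nested inside genes, and any such stretch in frame ends at the gene's own stop. Ribo-TISH and PRICE are both prone to this. If I choose by shared stops, I could hand over a database of C-terminal scraps, and peptides from the rest of each protein would have nothing to match.

My selection therefore has to reward length. For each program, I'll count known coding regions with at least 70% mutual coverage by one call:

`bedtools intersect -u -s -f 0.7 -r -a known_cds.bed -b candidate.bed | wc -l`

That count over the known total is its sensitivity. Runs at 0.01 and 0.9 will show whether the score holds up as I demand more of the gene. Where it plunges, I'll look at the loci for fragments.

A wrong frame would give the wrong protein, so my final ranking will require the same call to pass 70% and share the stop. Only then will I build the database, warning the team that exact N-termini remain unverified.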